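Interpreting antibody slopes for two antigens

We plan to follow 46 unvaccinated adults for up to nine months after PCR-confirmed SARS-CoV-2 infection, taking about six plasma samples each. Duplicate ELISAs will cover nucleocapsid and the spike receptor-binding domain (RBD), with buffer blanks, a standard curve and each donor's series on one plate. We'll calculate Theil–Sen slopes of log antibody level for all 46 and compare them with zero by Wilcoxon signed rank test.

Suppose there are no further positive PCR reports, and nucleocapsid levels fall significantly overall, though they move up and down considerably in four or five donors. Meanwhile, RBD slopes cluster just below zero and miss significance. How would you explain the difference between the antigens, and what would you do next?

My first thought is that these responses needn't decay together. Nucleocapsid IgG commonly wanes faster after infection, while RBD binding is more durable. Still, I wonder whether unnoticed reinfections could be propping up RBD, given those fluctuating donors. Reinfection should boost both antigens, though, and four or five people are unlikely to flatten a whole cluster of 46 slopes. Their swings could also reflect sample variation or cross-reactivity with seasonal coronaviruses.

I also remember that ELISA signal depends on affinity as well as concentration. Affinity maturation could offset some loss of RBD antibody, although nucleocapsid antibodies mature too. That limits what I can say about concentration without undermining a finding of sustained binding.

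So I would read this as faster waning of nucleocapsid antibodies, with RBD binding stable or declining slowly. Since one significant result and one nonsignificant result don't establish a difference, I would next test each donor's nucleocapsid slope minus their RBD slope, and report confidence intervals for both antigens. I would also reassay the fluctuating series at several dilutions, look for simultaneous RBD rises suggesting reinfection, and confirm that the conclusion holds without those donors.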